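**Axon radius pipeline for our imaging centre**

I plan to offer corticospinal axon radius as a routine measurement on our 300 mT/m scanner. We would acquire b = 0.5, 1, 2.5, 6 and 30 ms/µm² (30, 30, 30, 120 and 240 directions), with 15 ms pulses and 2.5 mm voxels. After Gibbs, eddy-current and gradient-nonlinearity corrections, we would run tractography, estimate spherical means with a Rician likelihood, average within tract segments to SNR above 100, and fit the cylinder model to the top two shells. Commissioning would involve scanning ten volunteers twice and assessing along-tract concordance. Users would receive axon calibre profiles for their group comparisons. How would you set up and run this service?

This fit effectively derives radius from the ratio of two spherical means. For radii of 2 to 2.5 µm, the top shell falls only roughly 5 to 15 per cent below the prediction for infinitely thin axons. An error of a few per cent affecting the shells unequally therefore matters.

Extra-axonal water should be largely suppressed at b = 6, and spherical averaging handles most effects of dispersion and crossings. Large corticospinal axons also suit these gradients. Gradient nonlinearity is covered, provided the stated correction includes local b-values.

The Rician likelihood addresses the noise floor, but nothing yet tests whether the signal comes from axons alone. Glial signal could bias the ratio identically at both visits. Does the model predict anything else that these data could contradict?

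It does, because the densely sampled shells also provide second-order harmonics, the spherical variance. Their decay gives a second radius, which must match the first if one axonal compartment dominates. This is a cross-check rather than a glia-free replacement, as somas cancel from it but oriented processes may not.

The service should therefore compute both radii in coherent tract segments, with parallel diffusivity fitted from b ≤ 6. Commissioning should test for paired offsets and for concordance approaching that of rescans. If disagreement survives allowance for noise and plausible diffusivities, both should be reported as effective MR radii, without attributing them solely to axons.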